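An eye researcher would naturally assume that counting every cell on a mounted retina gives the right total. But dissection trims away a variable amount of the thinly populated rim, leaving totals low and average density high. Careful measurement cannot make up for a distinctive piece lost during preparation.

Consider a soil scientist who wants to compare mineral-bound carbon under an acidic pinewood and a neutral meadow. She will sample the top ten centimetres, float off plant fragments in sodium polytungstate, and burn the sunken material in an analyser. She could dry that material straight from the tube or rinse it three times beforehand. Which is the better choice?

The second option tidies the specimen by taking something away, and tidying distorts comparisons when specimens give up different amounts of the target. Her rinse acts as the scissors, and easily mobilised organic matter as the rim. Both totals risk reading low. Limited evidence suggests that acidic soil loses less, so the meadow could be shortchanged most.

A retina has to be dissected, but her soil need not be rinsed. Three rinses after a sodium-based liquid take away around a tenth of a soil's carbon. She should check that the reagent contains no carbon or nitrogen, draw off the liquid, and dry the pellet as it is, at about 50 °C. After grinding it all, she multiplies the carbon concentration by the full weight, salt and all. The added weight exactly offsets the dilution.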